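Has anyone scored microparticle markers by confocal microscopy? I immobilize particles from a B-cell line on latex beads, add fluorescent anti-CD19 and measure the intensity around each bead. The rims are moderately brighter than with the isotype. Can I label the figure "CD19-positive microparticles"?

Not yet. Whatever the detector, antibody can stick to CD19-free particles more than your isotype does. Prepare particles identically from confirmed CD19-negative cells, then match particle amount, antibody and imaging settings. Subtract their rim intensity from yours, and use that label only if the excess reliably surpasses variation between negative preparations.

Also image blocked, particle-free beads with anti-CD19, because blocking succeeds in some hands and fails in others. If they glow, try staining and washing the particles before attaching them. Keep the negative particles in either workflow.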